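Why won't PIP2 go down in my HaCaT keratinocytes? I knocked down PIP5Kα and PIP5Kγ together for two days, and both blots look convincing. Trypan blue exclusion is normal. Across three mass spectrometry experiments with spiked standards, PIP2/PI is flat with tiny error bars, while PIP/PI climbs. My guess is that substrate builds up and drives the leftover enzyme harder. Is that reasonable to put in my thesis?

You can't claim that yet, because falling PI could explain both observations. Losing both isoforms can reduce PI even when viability is normal. For example, if PI and PIP2 both fell by 30%, their ratio would stay put, and unaltered PIP would look about 40% higher. Small error bars would give no warning.

This effect hasn't been established across cell lines, so check yours. Take PI over its spiked standard, compare equally seeded wells within each experiment, and consult counts or protein for differences in cell number. You need a confidence interval narrow enough to exclude a meaningful drop. A nonsignificant test won't do.

If PI fails that check, normalize each standard-corrected lipid to independent input, but expect noise. Replicates per group for 80% power are roughly 16 × (control coefficient of variation / fractional change)². Three will often be too few, in which case your thesis should say "undetermined."

Your best next experiment is about 30 minutes of pan-PIP5K inhibition. Titrate in cells, since micromolar doses may be needed, measure PI again, and repeat with a second inhibitor.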